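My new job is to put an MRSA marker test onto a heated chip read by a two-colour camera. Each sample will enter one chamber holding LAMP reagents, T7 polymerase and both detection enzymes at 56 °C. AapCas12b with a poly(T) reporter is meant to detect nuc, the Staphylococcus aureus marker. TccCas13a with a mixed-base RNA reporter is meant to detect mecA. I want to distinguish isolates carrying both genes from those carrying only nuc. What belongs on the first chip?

A shared chamber is chemically a single tube, so both enzymes meet both reporters. AapCas12b, once switched on, cuts many RNA reporters. A nuc-only isolate might therefore glow in the mecA colour and be called resistant. Better camera filters can't remove fluorescence from a reporter that really has been cut. Findings with this pair vary among labs, so I'll test in the chip's own buffer.

I want complete-mixture chambers containing nuc alone and mecA alone, each at 1 ng/µL, and one without template. I'll add a fourth containing nuc but no TccCas13a. RNA-reporter signal in both nuc chambers implicates Cas12b. Signal only in the one containing TccCas13a points to contamination or Cas13a cross-activation.

The remedy for Cas12b cleavage is to read mecA with HheCas13a and poly(U), a reporter that AapCas12b doesn't cut. HheCas13a may give too little signal in the combined reaction. That route includes screening primers and guides, confirming mecA detection and repeating the controls.

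I'll load those four chambers before committing to reagents for a batch of chips.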